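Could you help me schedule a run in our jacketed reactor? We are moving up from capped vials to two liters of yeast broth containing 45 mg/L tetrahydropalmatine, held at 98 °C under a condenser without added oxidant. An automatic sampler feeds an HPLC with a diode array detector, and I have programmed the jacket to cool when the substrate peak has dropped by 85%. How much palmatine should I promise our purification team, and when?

Let the palmatine peak trigger cooling instead. Substrate vanishes at the first oxidation step, while product keeps forming, probably through slow intermediates. Continuing from hour 4 to hour 36 can multiply it about fourfold.

Reserve two days, because your reactor's timing is untested. Take replicate samples before heating, at four hours and at every twelve-hour mark. Cool only when palmatine gains across twelve hours fall within replicate error. Then subtract the starting palmatine and divide by starting substrate, using molar concentrations. Promise nothing until you have that yield, which could be around a third or as much as 80%.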